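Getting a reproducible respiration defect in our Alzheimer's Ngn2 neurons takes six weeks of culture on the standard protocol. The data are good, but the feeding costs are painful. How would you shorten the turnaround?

I'd try unmasking the defect at two to three weeks.

1. Switch all lines to antioxidant-free B-27 on day 5, since antioxidants can hide lost spare capacity in presenilin mutants. This may not hold for your lines, so check against complete B-27 wells.
2. In a separate arm, replace glucose with 10 mM galactose for the last 48 to 72 hours, or transition to BrainPhys from day 7 to encourage activity.
3. Measure respiration at days 12, 20 and 28 with freshly titrated FCCP, since spare capacity often falls before basal respiration. Ngn2 alone may need 20 days. Co-inducing miR-9/9* and miR-124 (without protective Bcl-xL) speeds maturation and may allow day 12.

Include isogenic controls, normalize to live cell counts, and confirm across three inductions that the early defect matches your six-week one. If it really needs six weeks, cut costs with 96-well cultures and twice-weekly half feeds, and test halving BDNF and NT-3 after day 14.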